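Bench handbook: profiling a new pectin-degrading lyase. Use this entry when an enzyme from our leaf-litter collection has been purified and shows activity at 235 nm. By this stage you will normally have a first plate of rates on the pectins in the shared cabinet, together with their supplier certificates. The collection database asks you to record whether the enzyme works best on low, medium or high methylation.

Each rate comes from a powder whose manufacture affected both its methylation and its chain length. Either property may dominate the ranking.

1. Determine number-average molecular weight (Mn) by size-exclusion chromatography with pullulan standards. Short chains often react faster and can imitate a methylation preference.

2. Measure galacturonic acid colorimetrically and methanol after saponification. Calculate degree of methylation (DM) as moles of methanol per 100 moles of galacturonic acid, because certificates can be wrong.

3. Select three lots with similarly high Mn, near 0, 55 and 80% DM. Matching size profiles removes the need for statistical adjustment, which takes about fifteen pectins.

4. Assay each at 0.01–2 mg/mL, pH 8 and 1 mM calcium. A range is essential because methylation often changes Km much more than Vmax, so preferences can disappear or invert with loading.

5. Fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km. Keep only Vmax/Km if there is no approach to saturation, since the separate constants are then unreliable.

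6. Enter the preference with DM, Mn and concentration, so others can interpret it. Size dependence is not universal, so check long and short lots of similar DM before recording any.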